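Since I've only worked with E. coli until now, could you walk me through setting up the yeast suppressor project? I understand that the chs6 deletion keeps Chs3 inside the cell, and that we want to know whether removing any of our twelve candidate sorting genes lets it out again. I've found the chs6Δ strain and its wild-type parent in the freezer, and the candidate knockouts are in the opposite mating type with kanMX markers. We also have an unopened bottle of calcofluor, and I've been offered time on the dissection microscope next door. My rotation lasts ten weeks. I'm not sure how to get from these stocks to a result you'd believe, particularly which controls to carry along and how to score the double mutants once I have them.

Cross chs6Δ to each knockout and look for double mutants that regain calcofluor sensitivity. Surface Chs3 makes the chitin that the dye binds, so wild type is sensitive and chs6Δ is resistant.

1. In weeks 1 and 2, confirm the deletions by PCR. If chs6Δ is also kanMX, switch it to natMX so you can follow both. Test calcofluor around 50 µg/mL in synthetic complete agar, adding 70 mM potassium phosphate, pH 7.0, after autoclaving so the dye stays dissolved. YPD can hide weak suppressors, and raising its dose to 100 µg/mL can inhibit mutants with no extra chitin. Backgrounds differ, so find the lowest dose separating chs6Δ from wild type and, if available, weakly suppressed chs6Δ apl6Δ.
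2. In weeks 3 and 4, mate overnight on YPD, select diploids on G418 plus nourseothricin, and sporulate in potassium acetate for five to seven days at 25°C. Practice dissecting early.
3. In weeks 5 and 6, dissect about 12 to 20 tetrads per cross and replica plate for markers. About a quarter of spores should be doubles.
4. In weeks 7 and 8, spot tenfold dilutions of three independent doubles on the buffered medium, with and without dye, for two to three days at 30°C. Include wild type, chs6Δ, the candidate single, resistant chs3Δ and, ideally, chs6Δ apl6Δ and strongly suppressed chs6Δ apl2Δ. Keep even partial hits if reproducible.
5. Use the remaining time to confirm hits by a chitin assay, restored bud scar staining or Chs3-GFP at the neck, since a weak wall alone can cause sensitivity.

If dissection drags, PCR amplify each kanMX deletion with its flanks and transform it directly into your natMX chs6Δ strain.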